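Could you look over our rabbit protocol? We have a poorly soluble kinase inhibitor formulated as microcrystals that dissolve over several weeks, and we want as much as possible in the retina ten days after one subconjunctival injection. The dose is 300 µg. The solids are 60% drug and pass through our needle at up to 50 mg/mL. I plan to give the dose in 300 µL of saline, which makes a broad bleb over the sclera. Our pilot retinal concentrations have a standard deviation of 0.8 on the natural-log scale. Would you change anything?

I would cut the volume to about 10 µL and keep the dose. With slowly dissolving particles, a compact depot can put several times more drug in the retina. Your broad bleb covers more sclera, but it also meets more conjunctival blood vessels and lymphatics, which may carry drug away, and it may leak through the puncture.

1. Calculate the minimum volume as dose divided by the product of drug loading and maximum injectable solids concentration. Yours is 300 µg/(0.60 × 50 µg/µL) = 10 µL. Assay several expelled doses to confirm that you can deliver this reproducibly despite settling and dead space.

2. Inject posteriorly and record any reflux.

3. Keep 300 µL as a comparator. Give both groups identical masses of drug and excipients, changing only the saline.

4. Provisionally expect a 3- to 20-fold advantage, and plan for the low end. For 80% power at two-sided 5% significance, animals per group are about 1 + 16(s/ln R)². Your log standard deviation s of 0.8 and a fold difference R of 3 give ten.

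5. Make the assay sensitive enough for the 300 µL group, and include active metabolites. If the inhibitor binds melanin, use pigmented rabbits and separate the retina from the choroid and pigment epithelium, where levels can be ten times higher. Expect lower concentrations if you later move to larger eyes.

6. Add collections just after dosing and beyond day 10, assaying drug left at the injection site. An immediate shortfall points to reflux or underdosing, while a steeper decline points to faster clearance.

The comparator matters because the evidence is thin and the explanation untested. There is no established optimum or scaling law, and I would not assume the same benefit for solutions, early peaks, polymer-controlled release or other routes.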